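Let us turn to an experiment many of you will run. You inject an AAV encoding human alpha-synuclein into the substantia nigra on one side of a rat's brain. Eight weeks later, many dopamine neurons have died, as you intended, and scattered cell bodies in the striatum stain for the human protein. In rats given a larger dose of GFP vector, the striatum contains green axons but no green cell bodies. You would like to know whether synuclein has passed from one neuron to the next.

Ask what else a dying axon could spill. Vector particles may reach the terminals, escape as those terminals break down, and transduce striatal neurons, which then make their own synuclein. That is a leading explanation, and it could cover every cell you counted.

Your GFP rats give you no reason to prefer protein transfer, however large their dose, because their axons stayed whole. You need to see what GFP does in a dying pathway.

So inject the GFP vector together with the damaging synuclein dose. Compare that with GFP alone, matching capsid, promoter, survival time and total particles, and include a synuclein dose that spares the terminals. If green striatal neurons appear only with degeneration, call the spread nonspecific. If synuclein appears alone despite degeneration and sensitive GFP staining, protein transfer gains support.

The evidence for vector escape is indirect, and cells might also absorb leaked GFP, so check the target neurons for transgene RNA and vector genomes. Until then, say that your data cannot separate protein transfer from vector transfer.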